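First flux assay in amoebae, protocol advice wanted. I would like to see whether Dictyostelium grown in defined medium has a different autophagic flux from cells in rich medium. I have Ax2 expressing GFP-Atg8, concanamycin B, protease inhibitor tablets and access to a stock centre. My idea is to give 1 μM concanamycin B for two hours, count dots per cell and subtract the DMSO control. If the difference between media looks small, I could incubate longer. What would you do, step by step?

Order an atg1 knockout and put the same GFP-Atg8 reporter in it. Then use both strains to choose your exposure.

In Dictyostelium, one hour of 1 μM concanamycin B does not clearly block flux. About two hours does, but it also mildly changes the number of puncta in that knockout. Those cells cannot form autophagosomes, so their response is not canonical flux, and Ax2 alone would never show it to you. This isn't proof that two hours would distort your comparison, but it is good reason to include the control.

1. Grow both reporter strains in each of your media.
2. Give matched dishes 1 μM concanamycin B or the same volume of DMSO. Make 1.5 hours your first candidate, with one and two hours on either side.
3. Image at the planned times with fixed settings, and count dots per cell using one rule.
4. For every strain, medium and time, calculate the mean with drug minus the mean with DMSO. Dots already present in the knockout are not the issue, because you are looking for what the drug changes.
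5. Repeat the pilot with independent cultures.
6. Set the knockout's change beside the Ax2 effect you want to interpret. It matters if it is appreciable on that scale.
7. Select a time that gives measurable accumulation in Ax2 but is shorter than one that affects the knockout. Accept partial inhibition, and express flux relative to the other medium.

The 1.5-hour treatment is a usable compromise, though you should confirm how the knockout behaves at that time rather than assume it is untouched.

Your tablets offer another good start, provided they are EDTA-free. One hour at 2.5 times the manufacturer's recommended concentration roughly doubles wild-type puncta, with almost no accumulation in the knockout.

Use whichever treatment passes your pilot for both media, and if the difference looks small, add repeats instead of incubation time.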